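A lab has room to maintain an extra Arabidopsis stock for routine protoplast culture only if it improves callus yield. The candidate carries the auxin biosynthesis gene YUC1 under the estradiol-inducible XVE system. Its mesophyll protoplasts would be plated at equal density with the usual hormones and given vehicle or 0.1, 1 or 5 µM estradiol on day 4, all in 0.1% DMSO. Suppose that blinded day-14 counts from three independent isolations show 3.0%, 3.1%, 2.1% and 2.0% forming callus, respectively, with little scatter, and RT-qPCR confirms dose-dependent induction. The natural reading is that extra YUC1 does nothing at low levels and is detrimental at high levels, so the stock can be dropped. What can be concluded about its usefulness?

The stock earns its place if it yields more callus than the line already in routine use, so the question is whether these counts establish that it cannot.

Equal plating density, matched DMSO, blinding and three consistent isolations make handling or counting bias an unlikely explanation for the decline. RT-qPCR shows that estradiol reaches the cells and induces the transcript. That transcript must then yield enzyme and auxin, which could be limited by substrate or removed by conjugation, but either outcome would still mean that induction offers no benefit in this protocol.

The fall from 3.0% to about 2% could reflect excess auxin, estradiol itself or strong XVE activity. It therefore cannot be assigned specifically to YUC1. Separating these causes would not change the practical result, however, because inducing this stock entails all of them.

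The remaining issue is the baseline. The vehicle culture also carries the transgene, and XVE constructs can have basal expression depending on the insertion site. Dose-dependent induction does not show that uninduced expression is zero. Any resulting auxin could act in the donor leaves and during the first four days of culture, as cells prepare to divide. A small amount might already provide the full benefit, with mild induction adding nothing and strong induction overshooting.

All four counts would look the same whether that benefit existed or not. If the routine stock yielded, for illustration, 1.5%, the candidate would double the yield without any estradiol. If it yielded 3%, the candidate would offer nothing. No such comparison is included, and the two possibilities lead to opposite decisions.

The data thus show that day-4 induction gives no useful gain at the tested doses, while leaving the value of the stock unresolved. The uninduced candidate should be compared side by side with the routine stock, using the same growth conditions and blinded counts, and dropped only if it fails to give a worthwhile increase.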